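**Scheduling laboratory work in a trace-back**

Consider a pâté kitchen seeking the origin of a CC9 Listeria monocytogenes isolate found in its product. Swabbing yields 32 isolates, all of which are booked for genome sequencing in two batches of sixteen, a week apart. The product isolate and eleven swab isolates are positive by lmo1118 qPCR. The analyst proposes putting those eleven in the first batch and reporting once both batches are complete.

The proposal is sound. This assay loses matches when it decides which isolates are never sequenced, because close relatives of a positive reference can lack lmo1118. Negatives must then be retained unless clearly assigned to another clonal complex. In this kitchen, however, every isolate will be sequenced, so a match without the gene is found at most a week later. Further typing assays are unnecessary. The analyst should run the positives first, fill the remaining places with negatives, and compare all 32 genomes with the product isolate by genome-wide distance.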